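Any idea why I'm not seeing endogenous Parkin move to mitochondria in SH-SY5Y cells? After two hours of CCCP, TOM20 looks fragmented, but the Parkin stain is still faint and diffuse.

Most likely, endogenous Parkin is too scarce for your antibody to detect, and the diffuse signal is largely background.

1. Test the stain against a Parkin knockdown, or blot mitochondrial fractions instead. Transfected YFP-Parkin makes a good positive control.
2. Depolarisation may be incomplete, since fragmentation alone doesn't prove PINK1 activation. Use fresh CCCP at 10 to 20 µM and confirm TMRE loss, or try 1 µM each of antimycin A and oligomycin.
3. Two hours may be early, so compare 2, 4 and 6 hours. Much longer treatment can deplete Parkin.

The quickest discriminator is staining for phospho-Ser65 ubiquitin with TOM20. A strong mitochondrial signal points to Parkin detection, while none points to treatment or PINK1. If Parkin stays invisible, blot for MFN2 ubiquitination as an activity readout.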